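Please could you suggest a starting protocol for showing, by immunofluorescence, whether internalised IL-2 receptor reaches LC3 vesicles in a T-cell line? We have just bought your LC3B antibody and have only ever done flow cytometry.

I'd label the receptor on live cells, let it internalise, then fix and stain for LC3B, so you follow only receptor that came from the surface. Start with IL-2R beta (CD122), which heads to lysosomes while CD25 largely recycles. Use a non-blocking antibody from a different species to your anti-LC3B, and check binding by flow.

If your line needs IL-2, wash it out for four hours. Label with 5 to 10 µg/ml receptor antibody for 30 minutes on ice, wash, and add 37°C medium containing 1 nM IL-2. Sample at 0, 15, 30 and 60 minutes into cold PBS. Settle 200,000 cells per poly-L-lysine coverslip for 15 minutes in the cold, then fix in 4% paraformaldehyde for 15 minutes at room temperature.

Permeabilise with 50 µg/ml digitonin for five minutes, avoiding Triton, which can extract LC3. Block in 3% BSA for 30 minutes and add anti-LC3B overnight at 4°C, at the datasheet dilution or 1:200. Follow with cross-adsorbed Alexa Fluor 488 and 647 secondaries at 1:500 for an hour, washing three times after each antibody. Add DAPI and mount in antifade. Pipette gently, as T cells detach easily.

Include no-IL-2, secondary-only and single-stain controls. Run a separate LC3 positive control first, using 50 µM chloroquine for three hours. If that shows no clear dots, try methanol at -20°C for ten minutes in place of digitonin.

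Take sequential confocal z-stacks with a 63x oil objective, covering about 30 cells per condition in three experiments. Score the fraction of internal receptor spots that are LC3-positive. T cells have so little cytoplasm that chance overlap is substantial, so compare with spots randomised within the cytoplasm.

If the receptor fades before you see overlap, pretreat for two hours with E-64d and pepstatin A at 10 µg/ml each. You may not need an inhibitor for this receptor, but brief encounters with LC3 are easy to miss, so before accepting a negative result, try 100 nM bafilomycin A1 from one to two hours before labelling until fixation, with a drug-only control. You can also choose your time points by flow first, by following the loss of surface receptor.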